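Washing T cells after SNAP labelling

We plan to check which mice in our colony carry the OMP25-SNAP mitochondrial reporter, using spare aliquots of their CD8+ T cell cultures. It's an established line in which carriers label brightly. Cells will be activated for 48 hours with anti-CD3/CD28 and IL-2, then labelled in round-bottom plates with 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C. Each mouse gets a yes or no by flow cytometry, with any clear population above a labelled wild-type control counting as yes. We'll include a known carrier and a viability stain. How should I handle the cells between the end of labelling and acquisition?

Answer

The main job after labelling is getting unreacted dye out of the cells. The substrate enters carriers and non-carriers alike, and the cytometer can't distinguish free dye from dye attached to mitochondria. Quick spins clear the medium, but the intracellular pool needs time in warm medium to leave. Could that wait cost enough real signal to make a carrier look negative? Your line labels brightly and any clear population above wild type counts as yes, so nearly every cell would have to fade to background.

Some fading is possible, because a covalent label still follows its protein into lysosomes during mitophagy. How much is something only experiments with the reporter could reveal, and the little evidence so far indicates that a subset of activated CD8 cells dims over roughly half an hour to two hours at 37°C. That would matter in a measurement of new protein synthesis, where you'd skip the rest and read straight after cold washes to avoid mistaking rapid turnover for weak synthesis. For identifying carriers, the remaining bright cells are enough, and your known carrier goes through the same steps.

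I'd wash twice with 200 µL of warm complete medium, spinning at about 400 g for three minutes, then rest the cells in fresh medium for 30 minutes at 37°C. Wash into PBS, apply the viability stain, wash into cold flow buffer and keep them dark on ice until you acquire.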